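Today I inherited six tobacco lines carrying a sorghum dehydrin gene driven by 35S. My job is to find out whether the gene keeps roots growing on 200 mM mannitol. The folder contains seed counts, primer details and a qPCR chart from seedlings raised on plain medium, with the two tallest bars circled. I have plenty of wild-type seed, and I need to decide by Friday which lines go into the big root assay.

That chart cannot tell me what survives on mannitol. Stress can deplete even a 35S transcript, which could hide real protection. I will sample all six lines and wild type with and without mannitol, three independent pools each, at the assay's dose, age and timing. Using references unaffected by mannitol, I will calculate ΔCt = Ct(transgene) − mean Ct(references) and pick the lines with the lowest values on mannitol. I will also record retention = 2^−(ΔCt mannitol − ΔCt control). If expression collapses across lines, unimproved root growth will leave the question open.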